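On rich yeast extract sucrose agar, a mould makes the pigment atromentin even without its regulator LaeA, possibly through another pathway. On leaner agar it needs LaeA. Extra rich plates would only repeat the misleading impression of independence.

Similarly, mouse pups placed on entirely fresh bedding may mostly freeze, probably from unfamiliarity, masking differences in how they approach their mother. A little bedding from home gets them moving. Both assays omit what lets a difference appear.

Exercise.

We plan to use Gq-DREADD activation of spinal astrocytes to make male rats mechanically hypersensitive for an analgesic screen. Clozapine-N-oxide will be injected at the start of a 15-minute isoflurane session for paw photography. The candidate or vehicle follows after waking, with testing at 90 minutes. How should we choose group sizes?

Solution. Sample size presupposes an effect, and induction under sheltered conditions may never create one. Anesthesia corresponds to the rich agar or fresh bedding. Vehicle rats could well stay near baseline, leaving a good analgesic nothing to reverse.

Specifically, nociceptive synapses appear to strengthen when touch and movement accompany the first minutes of astrocyte activation, and to weaken otherwise. Waking afterwards is too late. Take the photographs on another day, inject habituated rats awake with 3 mg/kg intraperitoneally, and allow immediate free movement. Pilot this against dosed control-vector rats, confirm the threshold drop, and size groups from that pilot's variability and the smallest reversal worth detecting.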